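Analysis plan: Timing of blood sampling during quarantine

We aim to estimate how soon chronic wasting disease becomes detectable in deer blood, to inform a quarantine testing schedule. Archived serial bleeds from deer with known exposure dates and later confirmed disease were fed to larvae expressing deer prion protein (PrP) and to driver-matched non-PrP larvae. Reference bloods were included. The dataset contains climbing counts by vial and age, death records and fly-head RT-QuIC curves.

Onset would conventionally be the first bleed giving seeding in fly heads, but that definition could make every deer appear permanently negative. Although it suits brain inocula, infected blood speeds climbing decline and death without detectable fly seeding.

Our primary outcome will therefore be each vial's slope of (N + top − bottom)/(2N) against age, where N is all flies and top and bottom are the zone counts. A bleed will be presumptively positive when PrP flies decline significantly faster than with uninfected blood matched for fraction, anticoagulant and storage, with no corresponding difference in non-PrP flies. Log-rank survival comparisons will provide support. Negative fly RT-QuIC will never reverse a classification. Failed controls, conflicting phenotypes or harm to both genotypes will trigger retesting.

Because no validated threshold exists, we will fix ours using known donors and verify it on an independent blinded panel.

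Detection onset will be reported as the interval between the first positive bleed and the preceding bleed. Early effects are weaker and field sensitivity is unknown, so non-detection alone will not justify release.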